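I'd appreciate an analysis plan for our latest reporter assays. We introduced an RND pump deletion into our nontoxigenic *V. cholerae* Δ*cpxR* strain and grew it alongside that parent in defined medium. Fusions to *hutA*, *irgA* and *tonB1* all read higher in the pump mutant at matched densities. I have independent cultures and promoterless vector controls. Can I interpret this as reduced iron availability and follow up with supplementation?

Yes, that is a reasonable interpretation. The reading goes wrong when efflux loss activates CpxR, which in LB raises *hutA* while leaving other Fur targets unchanged. Supplementation is then ambiguous, because iron turns off Cpx, just as eliminating siderophore synthesis does. Both of your strains lack *cpxR*, so that route cannot produce your difference, and you already have agreement across separate operons.

Go ahead with the ordinary analysis.

1. Normalize each reading to culture density and subtract the matching promoterless control.
2. Divide mutant activity by parent activity for each fusion. Calculate confidence intervals on the log scale, treating independent cultures as the replicates.
3. Grow both strains with and without added iron, and harvest at the same density as before. Iron shortage predicts that all three signals will fall and the gap between strains will narrow.
4. Record growth in those cultures to see whether the shortage is severe enough to slow the cells.

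Describe the present result as coordinated Fur derepression, consistent with reduced iron availability, and specify the medium and genetic background.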